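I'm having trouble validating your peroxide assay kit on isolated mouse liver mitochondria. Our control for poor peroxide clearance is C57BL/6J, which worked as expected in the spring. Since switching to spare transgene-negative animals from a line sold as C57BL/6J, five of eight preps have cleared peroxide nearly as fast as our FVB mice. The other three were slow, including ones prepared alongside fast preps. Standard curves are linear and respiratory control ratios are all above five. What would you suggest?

I would genotype those mice for Nnt first. C57BL/6J mitochondria clear peroxide poorly because a deletion of exons 7 to 11 eliminates NNT, a major source of their NADPH, whereas FVB has the intact gene. Transgenic lines sold as C57BL/6J sometimes carry intact Nnt from C57BL/6N or another founder strain, and transgene-negative animals can inherit it too. Your linear standards, good coupling and mixed results within a session argue against a kit or isolation fault.

Run a PCR that distinguishes the intact and deleted alleles on leftover tissue or ear clips from all eight, with FVB and authentic C57BL/6J controls. I expect the three slow animals to be homozygous for the deletion and the five fast ones to have at least one intact copy. If only mitochondria remain, blot for NNT, warming samples to 37°C because boiling aggregates it.

For the validation, use C57BL/6J directly from Jackson or confirmed homozygous mutants. If Nnt is segregating, tell the line's owner and suggest a substrain SNP panel, as their experiments could be affected.

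If genotype does not explain the split, run purchased C57BL/6J alongside the spares, matching age, sex, fasting and protein input. Check that substrates match your spring runs too, because malate with pyruvate or glutamate can support NADPH production by other routes and mask the defect.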